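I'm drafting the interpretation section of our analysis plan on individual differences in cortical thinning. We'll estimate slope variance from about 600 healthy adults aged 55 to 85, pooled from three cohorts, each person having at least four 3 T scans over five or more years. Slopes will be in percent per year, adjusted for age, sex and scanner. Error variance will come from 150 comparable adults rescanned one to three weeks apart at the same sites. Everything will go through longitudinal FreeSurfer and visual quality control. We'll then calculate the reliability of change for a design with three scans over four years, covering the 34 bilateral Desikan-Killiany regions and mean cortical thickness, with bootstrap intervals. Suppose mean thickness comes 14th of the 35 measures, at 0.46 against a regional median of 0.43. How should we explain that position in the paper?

Mean thickness averages over far more cortex than any one region, so a middling position needs some explanation. If regional errors were independent while people tended to thin across many regions together, averaging would remove most of the noise and preserve much of the signal. The mean should then be near the top.

With scans at years zero, two and four, the error variance of a slope is the single-scan error variance divided by eight. Reliabilities of 0.46 and 0.43 correspond to ratios of true slope variance to slope error variance of about 0.85 and 0.75. Averaging the whole cortex would thus have improved that ratio by only about 13% over the typical region.

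Percent units do not explain this, since rescaling a measure changes both variances together. The four-year window limits every measure and cannot change their order. Participants and processing are also shared, and your retest sample is matched in kind and site. Short retests can miss slow scanner drift, but drift counted as true change would tend to flatter the mean rather than hold it back.

What averaging cannot remove is error shared across a scan. Motion, hydration, positioning and image contrast can shift thickness estimates over much of the cortex at once, and neither scanner adjustment nor visual checks eliminate those shifts. Meanwhile, averaging does remove true differences in thinning that are local to particular regions. The mean can therefore have small error yet distinguish people little better, because their global slopes also vary less. I am fairly confident in that reading, though the rank alone cannot tell us how much comes from shared error and how much from local thinning.

I would write that mean thickness was about as reliable as a typical region, suggesting that averaging reduced true slope variance nearly as much as error variance, as expected if scan errors are about as widely shared across the cortex as individual differences in thinning. Show the two variance components beside that statement, and give the bootstrap interval for the difference from the regional median, since 14th place itself is likely to be unstable.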